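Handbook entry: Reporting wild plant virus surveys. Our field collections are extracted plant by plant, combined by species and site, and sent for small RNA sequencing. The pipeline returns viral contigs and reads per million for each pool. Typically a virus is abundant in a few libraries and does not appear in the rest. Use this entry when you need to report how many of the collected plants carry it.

Viral small RNA yield depends on host silencing as well as virus abundance, so a deep library can look negative with every plant infected.

1. Never derive a detection limit from a strong pool, because its yield does not transfer to others.
2. Run controlled RT-PCR on all pools, because those without reads may be infected too.
3. Test each saved extract from RT-PCR-positive pools, because only individuals give a count. Report positives over plants tested, with a binomial interval.
4. Mark pools lacking RT-PCR "number infected undetermined", because zero is unsupported.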